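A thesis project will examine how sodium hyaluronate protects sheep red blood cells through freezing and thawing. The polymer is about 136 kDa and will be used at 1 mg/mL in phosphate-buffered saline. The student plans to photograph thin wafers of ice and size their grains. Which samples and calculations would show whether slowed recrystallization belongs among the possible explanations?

Begin with how a grain gets its size. Flash-freezing creates many small crystals. During a warmer hold, large ones grow at the expense of small ones, so an inhibitor leaves smaller grains at a fixed time.

That size reflects everything in the droplet, and ingredients need not act independently. This hyaluronate has no obvious effect alone, nor do 8% sheep red cells, but together they leave grains about 40% smaller than buffer does. It follows that a droplet without cells cannot rule out inhibition in a droplet with them. To isolate the polymer's contribution, each sample also needs a control that differs only in the polymer. These two requirements give the design.

1. Prepare buffer (B), hyaluronate at 1 mg/mL (H), cells in buffer (C), and hyaluronate with cells (HC). Make at least three independent replicates of each.
2. For C and HC, add 400 μL of washed red cells to 5 mL of solution, giving about 8% by volume.
3. Give all samples the same thermal history. Drop 6 μL from about 1.5 m onto a slide at −78 °C, then hold at −8 °C for 20 minutes.
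4. Average the sizes of the ten largest grains per field.
5. Calculate the fractional reduction without cells, 1 − H/B, and with cells, 1 − HC/C. The second is the one that describes the suspension being preserved.
6. Run a known inhibitor in both backgrounds. Cells could hide a difference, so a zero is credible only when this control works in each.

The two reductions tell you whether inhibition depends on cells. They do not tell you why, or whether it improves survival.

If both are near zero, investigate other mechanisms first. If they are positive and equal, continue with the simpler cell-free assay. If the reduction occurs wholly or chiefly with cells, keep inhibition among the thesis's candidate explanations and include cells in the remaining ice experiments.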